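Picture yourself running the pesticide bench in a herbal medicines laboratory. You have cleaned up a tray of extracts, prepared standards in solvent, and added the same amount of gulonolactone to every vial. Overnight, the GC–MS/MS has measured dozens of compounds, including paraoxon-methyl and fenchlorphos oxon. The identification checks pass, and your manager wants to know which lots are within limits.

Test your protectant in the actual matrix, one analyte at a time, before releasing anything. You have learned that matrix covers active sites and makes oxons read high. These two, however, can come out at half the truth. Gulonolactone acting together with the extract may be responsible, even as it improves compounds such as deltamethrin. We have little evidence on how widely this happens, and the mechanism remains unsettled.

So spike cleaned extract at levels around your limit, subtract its unspiked response, and divide by the response of an equivalent solvent standard. Do that in triplicate, with the protectant and without it. A ratio near one half that returns toward one without protectant tells you to inject that analyte separately. Matrix-matched calibration and standard addition are alternatives. Whichever you choose, fresh spikes at the limit, carried through the whole preparation, should recover 70–120% with RSD at most 20%.

While you wait, double uncompensated readings for those two compounds alone, purely as an estimate. Any lot reading above about half the limit stays on hold for requantification.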